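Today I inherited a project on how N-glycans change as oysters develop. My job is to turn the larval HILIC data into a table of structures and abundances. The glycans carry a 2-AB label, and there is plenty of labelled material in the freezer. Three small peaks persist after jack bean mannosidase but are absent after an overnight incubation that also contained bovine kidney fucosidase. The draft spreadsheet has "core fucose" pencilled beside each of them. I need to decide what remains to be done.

A glycan usually survives mannosidase because something covers its mannose arms, and core fucose does not do that. Terminal GlcNAc does. Fucosidase extracted from kidney can bring along up to about 0.2% β-N-acetylglucosaminidase, so a night in the mixture might take that cover off and let mannosidase finish the job. I could be looking at three glycans with no fucose at all. Finding Man1GlcNAc2 near 2.6 glucose units (GU) would not help, since either route can end there.

I will start by pulling the enzyme certificates and widening my candidates to include whatever the listed impurities attack.

My priority at the bench is to thaw four aliquots. One stays untreated, and the others each get just glucosaminidase, mannosidase or fucosidase. If the resistant peaks respond to glucosaminidase, I have evidence of terminal GlcNAc. I will watch for products around 4.3, 5.2 and 6.2 GU from parents around 5.0, 5.7 and 6.7, although oysters may have other structures. A half-unit drop in the fucosidase tube would be ambiguous, because losing either sugar gives about that much.

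I also need masses, as finding a cap does not rule out fucose. I will fit compositions using 146.06 Da for fucose and 203.08 Da for GlcNAc. Any fucose confirmed that way stays in the table, and I can work on its linkage afterwards.

I do not know that our lot is contaminated, and the mechanism is only a likely one. I will therefore give a non-fucosylated, GlcNAc-ended standard the same fucosidase dose and time, at the same substrate amount. Should it lose GlcNAc, I will redo the digests with recombinant enzyme.

For today, I am replacing the pencilled labels with "resists mannosidase, possible terminal GlcNAc, fucose not established" and removing all three from the fucosylation sum. Their abundances will come from undigested material, because mannosidase may already have eaten into them.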